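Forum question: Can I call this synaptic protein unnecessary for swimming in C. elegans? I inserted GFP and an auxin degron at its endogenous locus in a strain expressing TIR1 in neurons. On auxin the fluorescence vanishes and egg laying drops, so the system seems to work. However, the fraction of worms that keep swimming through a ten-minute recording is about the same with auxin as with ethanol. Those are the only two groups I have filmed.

Best answer: Comparing auxin with ethanol is standard, but it assumes your fusion works normally until it is degraded. GFP may leave enough activity for egg laying and too little for sustained swimming. Both filmed groups would then be defective, however complete the depletion.

Film the untagged TIR1 strain beside yours, with both treatments, in at least three independent batches. Take P as the untreated parent's swimming fraction, V as your ethanol value and I as your auxin value. Calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. If the cost is near zero and auxin leaves the parent unaffected, keep your strain and its result.

If V is well below P, you cannot call the protein unnecessary. Remake the allele with just a linker, minimal degron and HA, the better starting design for a behavioral question. Find edits with a separate marker and PCR, and confirm depletion by anti-HA blot. Repeat the parental comparison, since size is only the suspected cause. If the defect persists, move the tag or use an independent perturbation.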